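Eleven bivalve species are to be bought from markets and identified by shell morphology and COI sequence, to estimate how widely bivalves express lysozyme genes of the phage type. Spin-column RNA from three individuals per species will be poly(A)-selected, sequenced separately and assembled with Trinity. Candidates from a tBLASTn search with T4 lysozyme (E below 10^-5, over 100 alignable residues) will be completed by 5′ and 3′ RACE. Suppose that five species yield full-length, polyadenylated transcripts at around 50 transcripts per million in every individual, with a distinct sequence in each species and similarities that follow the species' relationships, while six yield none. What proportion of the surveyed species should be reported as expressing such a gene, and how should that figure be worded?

My first question is whether these transcripts belong to the bivalves, since filter feeders carry bacteria and phages, and a T4 query would find their lysozymes too. Poly(A) selection alone would not settle that. But contamination would have to produce complete, polyadenylated transcripts at a similar, appreciable abundance in every individual, with sequences that track host relationships. A laboratory contaminant should give shared sequences, and dietary material should be patchy. A co-diverging bacterial symbiont could follow the host tree, but would be unlikely to supply such consistent polyadenylated messages. I therefore read these as bivalve transcripts, although genomic sequence would be the direct proof.

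Next I wonder whether the six negatives had the same chance of detection. At ordinary sequencing depth, 50 transcripts per million should assemble readily, so comparable expression is unlikely to be missed in three separate libraries. Much weaker expression, expression in another tissue or season, or a sequence too divergent from T4 could escape. Those errors only lose positives, so they limit what I can say about absence without undermining the five. Searching the six again with the new bivalve sequences would be a cheap check.

I would report five of eleven, or about 45%, worded as follows: "Phage-type lysozyme transcripts were detected in 5 of 11 market-bought bivalve species (45%), in all three individuals of each, under the sampling and search conditions used." That is a minimum for the surveyed species. It neither shows that the other six lack the gene nor estimates prevalence across all bivalves.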